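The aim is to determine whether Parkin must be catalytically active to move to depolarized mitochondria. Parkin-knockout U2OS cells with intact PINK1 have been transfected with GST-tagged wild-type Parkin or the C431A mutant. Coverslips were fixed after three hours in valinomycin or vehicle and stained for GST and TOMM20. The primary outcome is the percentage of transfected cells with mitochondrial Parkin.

A quick tally could wrongly declare catalysis dispensable. Dimeric GST lets C431A accumulate through phospho-ubiquitin binding, probably because each docked molecule carries a partner. This bypasses the ubiquitination feedback that HA- or GFP-tagged Parkin needs, so the tag can reverse the answer.

1. We will add HA-tagged wild type and C431A, and base the conclusion about catalysis on this pair.
2. The GST pair will run alongside them, since wild type alone cannot expose rescue by the tag.
3. GST-C431A with A320R will test whether rescue depends on phospho-ubiquitin binding. It should remain cytosolic.
4. We will score over 100 cells per construct and treatment in each of three experiments, including vehicle controls.

Mutant recruitment with GST but little with HA will be attributed to self-association. The evidence for this effect comes from overexpression in one line, so these controls will check it in ours. We will not infer normal kinetics or mitophagy. Any follow-up on E2 partners will use multivalency deliberately, pairing oligomeric Ash-Parkin C431A with tetrameric Azami-Green E2 fusions to trap transient binding.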